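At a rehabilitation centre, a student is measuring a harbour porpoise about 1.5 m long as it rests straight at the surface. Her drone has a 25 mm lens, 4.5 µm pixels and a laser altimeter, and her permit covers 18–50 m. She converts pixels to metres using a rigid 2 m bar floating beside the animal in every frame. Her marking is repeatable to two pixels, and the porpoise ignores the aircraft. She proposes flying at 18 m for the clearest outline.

**1. When does flying low make lengths less precise, and does that apply here?**

It does so when altimeter height sets the scale. Tilt and poor returns over water can cause errors of a few tenths of a metre, a substantial percentage of a low height. Her scale comes from the bar, which shares the frame and the water surface with the porpoise. The altimeter reading never enters her calculation.

**2. Is 18 m therefore a sensible choice?**

Yes, she should go ahead. Each pixel covers pixel pitch × height / focal length, or about 3.2 mm, so two pixels amount to roughly 0.4% of the animal. At 45 m they would amount to about 1.1%, and climbing would remove no altimeter error in exchange.

**3. How should she obtain the length?**

She should correct lens distortion and choose overhead frames with the straight animal and the bar near the centre. Length is 2 m × porpoise pixels / bar pixels. She should then report the mean and standard deviation across several separate passes.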